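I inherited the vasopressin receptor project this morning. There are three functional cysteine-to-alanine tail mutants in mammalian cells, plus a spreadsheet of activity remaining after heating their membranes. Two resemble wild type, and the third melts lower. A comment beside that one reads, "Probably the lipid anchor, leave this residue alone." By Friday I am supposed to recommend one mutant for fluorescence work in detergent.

Trusting that comment could make me protect the wrong cysteine. Removing the real palmitoylation site may cost nothing until purification, and the low melter might behave almost normally in micelles. The precedent is thin, so I need my own measurements.

I'll purify all three alongside wild type in identical final detergent buffer, heat them, and compare fractions of starting activity after subtracting background. I'll also locate palmitate by tandem mass spectrometry on unreduced, unalkylated digests. My recommendation will keep that residue and follow the detergent ranking, whatever the spreadsheet says.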